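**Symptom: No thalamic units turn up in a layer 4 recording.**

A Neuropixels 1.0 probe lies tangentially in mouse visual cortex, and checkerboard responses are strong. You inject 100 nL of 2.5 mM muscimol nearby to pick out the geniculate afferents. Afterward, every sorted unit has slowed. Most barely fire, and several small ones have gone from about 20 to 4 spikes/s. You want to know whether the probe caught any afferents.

**Likely cause.** Those small units may be the afferents. Thalamic axons can lose roughly 80% of their spikes under cortical muscimol, for reasons that remain unsettled, so searching for unchanged rates misses them.

**Fix.**

1. Find the regions where cortical cells almost stopped, and drop units whose waveforms changed.
2. Compute rate after divided by rate before. A value around 0.2 among neighbors around 0.02 suggests an axon, but these are only rough guides.
3. Average each candidate's raw spike-band signal on every channel, including clusters automatically marked multiunit. Correct sampling offsets and view several milliseconds, clipped near 5 µV.
4. Look after the brief spike for a second peak longer than 1 ms that covers more than 10 channels. Call a unit a putative axon only if it has this peak and residual firing, since poorly silenced local cells also keep spiking. Leave mismatches unlabeled.

**Verification.** Not every lab sees this pattern, so test it on your rig. Follow muscimol with 100 nL of 100 µM tetrodotoxin in the lateral geniculate nucleus. True afferents should fall essentially silent.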